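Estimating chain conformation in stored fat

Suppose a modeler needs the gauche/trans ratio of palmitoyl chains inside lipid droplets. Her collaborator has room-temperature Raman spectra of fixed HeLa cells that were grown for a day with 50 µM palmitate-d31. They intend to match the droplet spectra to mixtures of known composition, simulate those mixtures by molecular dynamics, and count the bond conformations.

The estimate depends above all on which mixtures are chosen. Palmitic acid-d31 in oleic acid seems natural, but fails to reproduce these ordered droplets, so the simulation would describe the wrong state. Instead, record DOPC/DPPC-d62 mixtures at ratios x from 0 to 8, and fit droplets to the interpolated spectra plus background and baseline. Simulate corresponding bilayers and fit gauche/trans = p + rxⁿ/(q + xⁿ). Expect nearly pure DPPC-d62, corresponding to roughly 0.15. This conversion assumes that conformation dominates band shape, and should be withheld for droplets lying beyond the ordered end of the series.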